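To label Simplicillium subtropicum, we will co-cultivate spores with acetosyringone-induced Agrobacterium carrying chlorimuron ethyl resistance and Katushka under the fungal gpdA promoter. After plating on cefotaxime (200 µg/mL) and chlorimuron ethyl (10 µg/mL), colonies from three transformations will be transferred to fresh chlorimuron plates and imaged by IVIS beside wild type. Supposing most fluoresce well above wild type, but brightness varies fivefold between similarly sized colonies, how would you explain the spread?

Think about what happens to one of your spores. During co-cultivation it germinates and receives T-DNA, which integrates at a largely random site, sometimes in several copies. It then meets chlorimuron and keeps growing if it makes enough resistant enzyme. Selection sets only a minimum, so survivors can express the neighbouring reporter at quite different levels. Each colony inherits its founder's insertion, and after transfer its growing hyphae keep gpdA active while Katushka matures and accumulates.

I did consider whether surviving Agrobacterium could supply the glow. Those cells would have to persist through cefotaxime, carry over to the fresh plate, and make enough Katushka from a fungal promoter to rival a whole mycelium. A few may survive, and could regrow if the second plate lacks cefotaxime, but expression from gpdA should be weak at best in bacteria. Enough growth to explain strong signals in most colonies would probably show as a slimy fringe. That is an unlikely source of your spread.

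The fungus also experiences different conditions within a colony. Older hyphae slow down, and thickness and sporulation alter both the amount of protein and how much light escapes. Colonies of equal diameter can therefore differ somewhat, but with similar age and appearance on the same medium, I would expect this to account for only a modest part of a fivefold range. A short move to the imager will change little, because the protein is stable and already mature.

The likeliest explanation is ordinary variation among independent transformants, mainly from the chromatin around each insertion and from copy number. Fivefold is unsurprising for this method. Purify several bright, normally growing colonies through single spores, and keep those whose brightness persists on subculture. Each line should broadly retain its rank, and copy-number qPCR can help separate dosage from position effects if you need that distinction.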